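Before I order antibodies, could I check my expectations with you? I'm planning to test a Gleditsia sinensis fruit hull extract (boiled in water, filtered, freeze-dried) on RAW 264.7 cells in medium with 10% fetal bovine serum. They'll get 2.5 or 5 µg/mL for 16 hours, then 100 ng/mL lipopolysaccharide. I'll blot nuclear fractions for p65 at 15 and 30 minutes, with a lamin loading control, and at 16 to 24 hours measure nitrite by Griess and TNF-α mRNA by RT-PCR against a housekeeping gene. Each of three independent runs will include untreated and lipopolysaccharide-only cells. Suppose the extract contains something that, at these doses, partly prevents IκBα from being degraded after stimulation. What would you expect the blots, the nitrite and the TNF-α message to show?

I'd expect less nuclear p65, less nitrite and less TNF-α message than with lipopolysaccharide alone, probably more so at 5 µg/mL, with all three still above untreated levels.

IκBα holds p65 in the cytoplasm, so sparing some of it should weaken the nuclear band at both 15 and 30 minutes while lamin stays even. Less nuclear p65 means less transcription of TNF-α and inducible nitric oxide synthase, and so less nitrite. TNF-α message peaks within the first few hours, so its difference may be more modest by 16 to 24 hours, whereas nitrite accumulates throughout.

Could dying cells give the same picture? The hulls do contain saponins, which can damage membranes. But this is only a few micrograms per millilitre of crude extract, and 10% serum binds saponins and blunts their effect, so substantial killing seems unlikely. Having fewer cells would lower nitrite, but wouldn't by itself lower p65 relative to lamin or TNF-α relative to the housekeeping gene. I'd go ahead with the p65 and lamin antibodies.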